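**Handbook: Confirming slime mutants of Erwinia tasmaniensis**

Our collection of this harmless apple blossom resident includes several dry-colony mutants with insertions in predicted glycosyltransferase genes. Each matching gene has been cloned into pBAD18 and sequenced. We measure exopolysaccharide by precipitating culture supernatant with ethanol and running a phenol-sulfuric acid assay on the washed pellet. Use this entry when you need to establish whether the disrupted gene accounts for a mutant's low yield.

1. Put both the clone and empty vector separately into mutant and wild type. Wild type with the clone shows whether surplus enzyme itself blocks production.
2. Keep arabinose out of starters and glucose out of assay medium. Glucose represses useful background expression.
3. **Assay all four strains without arabinose as a primary test.** Leakage alone may restore slime, while standard induction can push it down to mutant levels.
4. Run 0.2% arabinose alongside, ideally with 0.0002%, 0.002% and 0.02%. Suppression is only narrowly documented, and some genes need induction.
5. Track growth, harvest at equivalent phases and divide sugar by OD600. Division alone cannot correct a long lag.
6. Calculate percent rescue per dose as 100 × (C − M)/(W − M), where C is mutant with clone, and M and W are vector-only mutant and wild type. Accept reproducible rescue at zero.
7. Disregard failure wherever the clone impairs wild-type yield or growth, because overexpression could explain it.
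8. Adopt the lowest dose giving near-normal yield and normal growth. If none works, try single-copy, native-promoter expression before dismissing the gene.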